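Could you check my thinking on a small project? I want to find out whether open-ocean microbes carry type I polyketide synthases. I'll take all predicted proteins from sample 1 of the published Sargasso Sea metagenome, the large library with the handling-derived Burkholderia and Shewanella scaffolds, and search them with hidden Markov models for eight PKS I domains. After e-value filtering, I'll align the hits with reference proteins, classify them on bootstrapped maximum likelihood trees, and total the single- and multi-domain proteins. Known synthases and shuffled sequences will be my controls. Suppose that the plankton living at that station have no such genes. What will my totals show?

The search counts domains in whatever DNA entered the library, regardless of whether it came from the plankton. Sample 1 contains substantial Burkholderia and Shewanella sequence introduced by handling, so the question is whether those organisms would supply enough hits to turn a true zero into an apparent positive.

They very probably would. Burkholderia genomes commonly encode type I polyketide synthases and hybrids with nonribosomal peptide synthetases. Many Shewanella carry the pfa cluster for polyunsaturated fatty acid synthesis, whose large proteins contain ketosynthase, acyltransferase, acyl carrier and reducing domains related to those of PKS I. Even one cluster can yield several multi-domain proteins, and these contaminants are abundant enough to have assembled into long scaffolds. Long scaffolds also preserve multi-domain genes better than the short fragments from rare plankton, so the most convincing hits would be especially likely to be contaminants.

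A second source is ordinary fatty acid synthesis enzymes and other relatives of individual PKS domains. These could add many single-domain hits, although the trees should remove much of that background if the references include such relatives. Trees cannot remove a real contaminant synthase on functional grounds, because it belongs among the true synthases. Likewise, known synthases and shuffled sequences test sensitivity and chance matching, but say nothing about where the DNA originated.

The totals will therefore most likely be above zero, including well-supported multi-domain proteins, even though the local plankton have no such genes. They would falsely suggest that open-ocean microbes carry PKS I. Each hit should be traced to its scaffold and assigned using flanking genes, composition, coverage and similarity to Burkholderia and Shewanella genomes, with contaminant scaffolds and matching unassembled reads excluded. The search should then be repeated on the other Sargasso samples, and only hits credibly assigned to marine organisms should count towards the ocean claim.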